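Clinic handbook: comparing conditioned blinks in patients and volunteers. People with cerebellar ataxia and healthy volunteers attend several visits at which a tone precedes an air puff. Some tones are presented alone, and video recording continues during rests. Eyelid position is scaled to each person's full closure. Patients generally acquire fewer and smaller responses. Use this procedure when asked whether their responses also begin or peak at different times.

Most people would start by comparing mean latencies for every closure above 0.1. Yet slight, untimed eyelid movements meet that criterion as well, and they contribute more of the total in people who condition poorly. They usually drag averages toward the middle of the search window and widen the spread, so reduced learning can pass for faulty timing. Step 4 matters most.

1. Select tone-alone trials with a quiet baseline and closure above 0.1, so that puff reflexes are excluded. Record onset, peak time and peak amplitude. Search past the usual puff time to catch late peaks, bearing in mind that longer windows collect more stray movements.
2. Draw amplitude against latency for each group. Learned blinks tend to be large and peak near the expected puff, whereas stray ones are small and dispersed.
3. Examine the first visit, when little preferred timing is expected, and run the detector on rests. The amount of contamination must be estimated from your own recordings.
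4. For onset and peak separately, take `latency ~ group + amplitude + factor(visit) + (1|person) + (1|person:visit)` as the primary model, so that like-sized blinks are compared. Never center amplitude within person or group, which would leave the group contrast unadjusted. Use a spline for a curved relationship, and distrust the estimate if sizes scarcely overlap.
5. Rerun without amplitude, since disease may affect size and timing together and adjustment can hide this.
6. Rerun with a criterion above the dispersed movements, set without knowing diagnoses. Persistence among large, similarly sized blinks supports impaired timing. Disappearance may indicate weak learning, but does not prove normal timing.
7. Calculate each person's latency coefficient of variation (SD/mean) under both criteria, because step 4 does not remove added scatter.
8. Report frequency, amplitude, and adjusted and unadjusted timing with confidence intervals, so that readers can judge each separately.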